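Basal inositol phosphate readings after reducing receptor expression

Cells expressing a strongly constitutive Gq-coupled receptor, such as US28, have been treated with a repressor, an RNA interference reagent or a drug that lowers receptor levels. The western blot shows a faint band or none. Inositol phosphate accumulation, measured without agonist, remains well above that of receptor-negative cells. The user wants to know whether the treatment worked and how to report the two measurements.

**Likely cause:** The treatment worked, but the remaining receptor is enough to signal strongly, probably by nearly saturating a downstream step. Assuming that activity follows band intensity can underestimate it severalfold. For abundant US28, expect about half the signal after a tenfold reduction.

**Action:** Measure protein and signaling together over a wide treatment range. Establish the blot's detection limit with diluted lysate and several exposures. Normalize counts to total incorporated label, then calculate (treated − background)/(untreated − background). Background must come from receptor-negative cells, since repressed cells can leak. Plot this fraction against remaining protein and interpolate.

**Confirmation:** A null or coupling-defective control should remove the residual activity. A lithium chloride time course will show whether substrate depletion flattens the top readings.

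**Reporting:** Give protein and activity separately, and describe a missing band as below detection. Use a knockout if signaling must be absent.

**Limits:** The estimate of half has a narrow evidence base. Weak receptors, low starting expression and other readouts may behave more proportionally.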